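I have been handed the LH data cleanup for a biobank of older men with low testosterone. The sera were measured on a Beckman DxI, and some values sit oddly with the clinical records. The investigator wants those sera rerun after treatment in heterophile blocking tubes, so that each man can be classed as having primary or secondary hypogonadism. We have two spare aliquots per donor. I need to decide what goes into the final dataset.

A quick substitution of blocked values could misclassify secondary hypogonadism as primary. These tubes can inflate Beckman LH erratically, leaving most sera nearly unchanged but multiplying a sizable minority by about 2 to 40. Evidence in adults is thin, so I will check ours directly.

I will run treated and untreated portions, including several interference-free controls, on both the DxI and a Roche Cobas, then inspect every treated/untreated ratio. If LH climbs on Beckman while Roche holds steady, I will mark a probable tube artifact and keep that value out of the dataset.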